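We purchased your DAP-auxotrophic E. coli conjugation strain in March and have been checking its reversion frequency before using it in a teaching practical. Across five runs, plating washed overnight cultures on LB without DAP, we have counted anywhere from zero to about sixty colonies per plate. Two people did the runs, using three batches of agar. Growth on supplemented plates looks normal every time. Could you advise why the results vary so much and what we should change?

The likeliest cause is variable DAP carryover, which lets some cells form colonies without having reverted. The usual conjugation strains have a dapA deletion or disruption, so true reversion should be essentially undetectable. Leftover medium and DAP released by dying cells can both support limited growth, especially where the inoculum is thick. Wash three times in saline or PBS, removing all the supernatant, and plate a fixed amount, about 100 million cells per plate, alongside a tenfold dilution.

The next possibility is contamination of the culture, buffer or spreaders, particularly with a recipient strain used nearby. Start each run from a single colony freshly streaked from your frozen stock, and use fresh buffer. The third is trace DAP in one agar batch, perhaps from shared glassware. Normal growth on supplemented plates would not reveal any of these, so first check whether your high counts follow a person or a batch.

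The quickest test is to restreak about ten colonies on fresh LB with and without 0.3 mM DAP. Those that grow only with DAP are still auxotrophs, pointing to carryover or the agar. For any that grow without it, check the strain's markers and run a PCR across the mutated locus. A wild-type band or missing markers suggests a contaminant.

For the next run, have both people wash portions of one culture and plate them on all three batches, or fresh agar if those are gone. Include buffer-only and unopened plates, and count after 48 hours at 37°C. Differences between people implicate handling, differences between batches implicate the agar, and growth on the controls shows contamination. Plate dilutions with DAP too, so you can report confirmed escapes per viable cell, or a detection limit if there are none.

If DAP-independent colonies persist from a freshly purified culture, keep an isolate, send us your lot number and results so we can look into a replacement, and hold off using that stock in class.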